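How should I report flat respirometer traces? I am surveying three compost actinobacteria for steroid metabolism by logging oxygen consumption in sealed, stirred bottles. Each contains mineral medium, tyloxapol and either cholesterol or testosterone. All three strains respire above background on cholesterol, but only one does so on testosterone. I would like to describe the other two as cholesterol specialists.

Hold off on that description. A respirometer gives the same flat trace for unsuitable delivery as for missing enzymes. Tyloxapol can suit a strain on cholesterol yet fail it on testosterone, even though testosterone is more soluble.

1. Above all, run each negative pair with no carrier and with methyl-β-cyclodextrin, so that all three deliveries have been tried. The carriers cannot stand in for each other. Do this before investigating induction, and even if the genome lacks the expected gene cluster.

2. Check that each strain tolerates your carrier levels on a known substrate. Reasonable starting points are 0.5–1 mM steroid with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol.

3. Give every condition an inoculated bottle without steroid and an uninoculated bottle with steroid. The first also reveals any respiration caused by the carrier.

4. Finish by measuring protein, because oxygen uptake does not prove growth. Net growth is protein with steroid minus protein without it. Extract whole cultures, look for metabolites and calculate the fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated control).

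5. Repeat any remaining negatives with an extra organic substrate that the strain grows on, again under all three deliveries. Some removal needs both extra substrate and a carrier. Judge these bottles by extraction, since the supplement also drives respiration.

6. Report each outcome with its conditions, separating growth on steroid alone, complete removal without demonstrated growth, and conversion to accumulating metabolites. Sole-carbon use requires net growth and removal together, without the supplement. One reproducibly positive delivery suffices. Describe the rest as not detected under the conditions tried.

The evidence for carrier needs comes from few strains, and the mechanism is unsettled, so only retesting will tell you about yours. No carrier will help a strain that lacks the enzymes.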